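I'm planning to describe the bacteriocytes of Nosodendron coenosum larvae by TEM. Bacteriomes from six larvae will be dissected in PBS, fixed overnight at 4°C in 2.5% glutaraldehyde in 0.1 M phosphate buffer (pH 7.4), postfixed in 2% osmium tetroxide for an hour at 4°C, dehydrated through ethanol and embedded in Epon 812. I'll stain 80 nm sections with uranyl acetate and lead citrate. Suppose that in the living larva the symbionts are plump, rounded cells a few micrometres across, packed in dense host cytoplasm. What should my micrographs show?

The first thing I wonder is whether the preparation could turn healthy bacteriocytes into something that looks degenerate. Symbionts that live inside cells often have reduced walls, so osmotic stress or slow fixation could wrinkle them and open vacuoles in the host cytoplasm. To change the description, though, that damage would have to extend through most of the tissue. Dissected bacteriomes have no cuticle to exclude fixative and offer short diffusion distances. PBS and 0.1 M phosphate are reasonably close to physiological osmolarity, and the host cytoplasm cushions the bacteria until glutaraldehyde crosslinks them. With prompt transfer to fixative, I would expect damage mainly where the forceps touched or an edge tore.

Next I consider dehydration and embedding, which shrink cells and extract some lipid. Osmium stabilises the membranes beforehand, and linear shrinkage of roughly 5 to 15% would leave a rounded cell rounded. It could open narrow gaps around some symbionts or empty some lipid droplets, but it should not turn dense cytoplasm into foam. An hour in cold osmium is adequate for small pieces, although I would divide anything approaching a millimetre thick.

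I also need to remember that an 80 nm section is a very thin slice of a cell a few micrometres wide. Many cuts will miss the centre, so even identical bacteria will give profiles of different sizes, and the largest will best represent their diameter.

So I expect your micrographs to show essentially what is there in life: closely packed round or oval bacterial profiles, up to a few micrometres across, in dense, granular host cytoplasm with recognisable nuclei and mitochondria. The bacterial envelopes should appear as dark lines, probably with a surrounding host membrane. There may be slight shrinkage and occasional damaged patches, but I would not expect widespread vacuolation or collapsed symbionts, and I would use the protocol as planned.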